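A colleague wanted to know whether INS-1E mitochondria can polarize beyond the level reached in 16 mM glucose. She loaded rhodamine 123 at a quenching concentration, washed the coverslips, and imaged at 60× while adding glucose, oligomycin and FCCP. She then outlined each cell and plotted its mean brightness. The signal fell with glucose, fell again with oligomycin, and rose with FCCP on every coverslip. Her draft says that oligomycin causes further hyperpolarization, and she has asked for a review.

The draft may report a hyperpolarization that never happened. Cell outlines mostly capture mitochondrial light, which oligomycin can dim without any change in potential. Consistent coverslips and a good FCCP response do not exclude this.

She should spatially high-pass filter the movie, make a maximum projection over time, and draw nuclear regions that mitochondria never enter. Measured in unfiltered, background-subtracted frames and divided by baseline, these report cytosolic dye and should rise with FCCP. If they stay flat after oligomycin while the filtered mitochondrial and whole-cell signals fall, her claim is unsupported.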